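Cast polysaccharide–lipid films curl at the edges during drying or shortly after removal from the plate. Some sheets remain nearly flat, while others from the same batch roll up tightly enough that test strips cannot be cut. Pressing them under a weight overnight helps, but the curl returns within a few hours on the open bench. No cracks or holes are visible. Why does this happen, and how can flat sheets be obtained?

The curl most likely arises because the two faces shrink and swell by different amounts. Lipid rises during drying, leaving a water-resistant top over a polysaccharide-rich underside that expands and contracts with humidity, so the sheet bends like a bimetallic strip. Pressing leaves that structure unchanged, which is why the curl returns in room air. A second contributor is stress locked in when the surface and edges dry first. Differences in thickness, drying position and pouring order can explain the variation within a batch.

To distinguish the two, put offcuts in closed jars over saturated magnesium chloride (33% RH), magnesium nitrate (53%) and sodium chloride (75%) overnight, then swap them around. Curl that changes reversibly with humidity indicates unequal faces, particularly if a water drop beads more on one side. Curl that relaxes in humid air and stays away indicates drying stress, as does curling in a lipid-free control.

For unequal faces, reduce creaming. Homogenize more finely, 10 to 15 °C above the melting point of any solid lipid, raise the polymer concentration to thicken the mixture, and cast promptly, stirring gently between pours. Recheck water vapor permeability afterward, since a lipid-rich face may be supplying part of the barrier.

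For drying stress, cast equal masses on leveled plates and dry away from direct drafts, ideally near 50% RH. If the films are stiff, raise the glycerol by about five percentage points on polymer weight, accepting some loss of strength and barrier.

In either case, condition the films on their plates for 48 hours at about 23 °C and 50 to 53% RH before peeling. Trim off the outer centimeter, store the sheets between release paper under a light weight at that same humidity, and take them out one at a time. If the layered structure is needed, laminating two sheets with their moistened undersides together balances the movement.

Existing rolls can often be rescued by an hour or two at 75% RH. Cut the strips while they are limp, then recondition them under a weight before testing.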